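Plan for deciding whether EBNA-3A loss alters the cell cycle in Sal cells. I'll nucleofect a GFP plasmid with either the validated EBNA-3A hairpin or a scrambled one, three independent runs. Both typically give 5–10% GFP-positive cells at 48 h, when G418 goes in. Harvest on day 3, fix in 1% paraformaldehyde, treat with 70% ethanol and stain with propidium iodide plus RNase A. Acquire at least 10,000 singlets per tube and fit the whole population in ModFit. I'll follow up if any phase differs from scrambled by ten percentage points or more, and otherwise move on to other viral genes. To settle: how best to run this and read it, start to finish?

Only 5–10% of cells are GFP-positive, and one day of G418 will barely enrich them, since killing takes several days. Even a 40-point G1 increase in transfected cells would shift the whole population by only about 2–4 points, so my threshold would dismiss a strong arrest.

I'll fit GFP-positive singlets instead. Paraformaldehyde before ethanol should retain GFP, and untransfected cells fixed alike will set the gate. Collecting 10,000 positive singlets means acquiring roughly 100,000–200,000 in total. I'll exclude debris, compensate GFP against propidium iodide, and apply the ten-point threshold to gated hairpin versus gated scrambled cells across all three runs. Before moving on from a negative result, I'll also sample around day 6.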